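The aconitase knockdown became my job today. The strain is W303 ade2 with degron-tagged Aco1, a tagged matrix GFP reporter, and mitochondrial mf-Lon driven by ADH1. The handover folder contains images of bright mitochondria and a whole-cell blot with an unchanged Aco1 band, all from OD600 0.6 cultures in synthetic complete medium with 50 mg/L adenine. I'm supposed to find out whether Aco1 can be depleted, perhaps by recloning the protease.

Before I order primers, would a good construct have looked any different in those cultures? Probably not. An ade2 strain shows degradation only after adenine runs short and division slows, and 50 mg/L is enough to block it. Constitutive expression doesn't get around that. I need to change the culture first.

I can keep the old medium for growing up to OD600 1.2–1.5. There I'll set aside an uninduced sample, wash the remainder, and bring it to roughly OD600 3 in adenine-free medium with 1% glucose. The reporter should start fading in two to three hours. I'll aim to harvest at four, but take hourly samples because Aco1 may follow its own schedule.

Strains lacking the protease or the degron get identical treatment, and one flask stays in high adenine. Red color will tell me adenine is depleted, but I still want to see GFP loss before spinning anything down.

Some Aco1 is cytosolic, which could blur a whole-cell result, so I'll blot isolated mitochondria treated with proteinase K. Recloning can wait until I've seen that blot.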